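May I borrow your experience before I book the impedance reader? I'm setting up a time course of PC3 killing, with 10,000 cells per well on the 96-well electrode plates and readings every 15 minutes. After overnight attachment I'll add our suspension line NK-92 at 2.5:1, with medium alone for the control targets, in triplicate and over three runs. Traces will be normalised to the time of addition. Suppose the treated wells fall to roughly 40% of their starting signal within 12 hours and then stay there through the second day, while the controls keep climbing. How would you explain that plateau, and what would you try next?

Let's start with what the electrodes need: adherent cells that obstruct current, and effectors that barely do. PC3 spread well, while NK-92 grow as loose clumps. Could settled effectors or debris hold up the trace? They would have to supply 40% of the signal from attached PC3, which is a lot for weakly adherent material, even with 25,000 effectors. A small contribution is likelier.

A two-day assay also assumes that effectors keep working. NK-92 depend on IL-2 and lose potency without it, and repeated killing depletes their granules. However, if they stopped entirely, healthy survivors should regrow, so a flat line suggests residual killing balancing growth, or survivors that are arrested.

Our likeliest explanation is therefore substantial early killing, followed by waning effectors holding the remaining PC3 in check. The plateau alone doesn't establish a resistant subpopulation, and 40% of the signal needn't mean 40% of the cells. We should add effector-only and detergent-lysed wells to define the floor, image the survivors, and compare runs with and without IL-2. Then we can add fresh NK-92 at 24 hours, alongside a medium-only addition. A second fall would support limited effector capacity, whereas live PC3 persisting despite fresh effectors would suggest resistance.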